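A chemist naturally assumes that a sample whose X-ray absorption peak matches the oxidized reference has oxidized. Some intact lanthanide complexes peak there too, or very nearly, because their additional electron is too spread out to affect the reading much.

A plant biologist may likewise take a 50 kDa band on an unreduced antibody blot for two linked proteins. It can be background, probably on plentiful Rubisco, for reasons unknown. In both cases, a shared position suggests a false identity.

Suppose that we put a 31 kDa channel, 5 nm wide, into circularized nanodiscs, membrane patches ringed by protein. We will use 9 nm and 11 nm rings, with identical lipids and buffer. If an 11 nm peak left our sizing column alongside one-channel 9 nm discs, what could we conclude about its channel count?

This is another match along a single scale, where distinct objects can land together. The small discs are the chemist's reference, and the matching peak is the biologist's persuasive band. Concluding "one channel" would undercount by half, though for a reason peculiar to these particles.

In 11 nm rings, two copies of this channel emerge later than one, and alongside the smaller one-copy discs. The second probably replaces lipid inside the fixed ring, leaving a compact oval. Provisionally label that peak "two", keep it separate, and count channels in each peak by cryo-electron microscopy. Image the reference as well, since 9 nm discs can shrink below their nominal size.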